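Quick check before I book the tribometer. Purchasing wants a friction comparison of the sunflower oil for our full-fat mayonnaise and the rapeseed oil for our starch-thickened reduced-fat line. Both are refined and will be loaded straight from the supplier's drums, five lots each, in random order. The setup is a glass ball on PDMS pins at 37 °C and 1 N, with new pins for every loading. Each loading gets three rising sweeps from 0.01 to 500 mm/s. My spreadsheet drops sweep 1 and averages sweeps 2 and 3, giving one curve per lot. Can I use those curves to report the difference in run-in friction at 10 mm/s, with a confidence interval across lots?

The step we are trusting most is dropping sweep 1, so what could we lose with it? With mayonnaise, quite a lot, because the first pass can break droplets, disrupt starch and deposit a film, leaving later sweeps to measure an altered material. But we are loading refined oils from the drums. Both are Newtonian liquids at 37 °C, with no comparable structure to destroy. The first sweep mostly conditions the fresh pins, so sweeps 2 and 3 describe a contact that has been run in, which is the useful sense of run-in friction for comparing these oils.

Could the contact keep changing enough to mislead us? PDMS absorbs some oils, but bulky triglycerides swell it only slightly, and both oils get the same exposure on new pins. Oxidation should be negligible over three sweeps at this temperature. The very slowest speeds may suffer from stick-slip, but 10 mm/s is well above that end. It may lie in the mixed regime, where viscosity contributes to friction, but any such contribution is a real difference between the oils at the chosen speed and load.

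That leaves the interval. Averaging the two sweeps gives us one value per lot, so we aren't counting repeats as independent samples. Pin variation is already included in the scatter among lots, and random order protects against drift favouring either oil. Five lots each may leave a small difference unresolved, which the width of the interval will show.

Yes, book the tribometer and use the curves as planned. Take each lot's value at 10 mm/s and report the difference between oil means as friction after run-in, with a 95% Welch confidence interval based on five lots per oil. We can be confident that this design supports that comparison.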